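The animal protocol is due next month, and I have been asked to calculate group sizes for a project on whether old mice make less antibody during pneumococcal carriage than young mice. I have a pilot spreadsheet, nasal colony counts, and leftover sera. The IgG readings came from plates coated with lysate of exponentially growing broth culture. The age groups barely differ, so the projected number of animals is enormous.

These readings arise when antibodies raised against biofilm-like growth in the nose meet proteins from free-floating cells. The antigens overlap only partly, so some of the response can go unmeasured, possibly including an age difference. Required group size scales with (standard deviation ÷ difference)². If the coating halves the standardized difference, I will request about four times too many mice.

So the calculation waits for a rerun. I need a strain that crystal violet shows to be a strong biofilm former, since otherwise I can expect little extra signal. From it I will prepare a washed 24-hour dish biofilm and a mid-log culture, lyse them alike, and coat both at 2 µg/mL. All pilot sera and naive controls get titrated on each. Then I'll tabulate both blank-subtracted readings and their ratio, and check the colony counts for unequal exposure.

Support for this approach is narrow, and age may truly make no difference. Once I have both readouts, I'll specify the primary one and size the project from its variance and the smallest difference worth detecting.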